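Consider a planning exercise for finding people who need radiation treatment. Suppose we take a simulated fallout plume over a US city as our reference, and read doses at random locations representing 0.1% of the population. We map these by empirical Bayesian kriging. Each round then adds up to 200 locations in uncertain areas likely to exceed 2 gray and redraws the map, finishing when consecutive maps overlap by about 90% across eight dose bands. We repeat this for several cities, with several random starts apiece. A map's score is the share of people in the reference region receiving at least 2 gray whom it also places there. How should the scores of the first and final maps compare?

We expect the region above 2 gray to be a narrow part of each city, so our first random sample will include few points inside it. Kriging will smooth these toward their low-dose neighbors and miss some exposed people. Later rounds add readings where high doses are likely but uncertain, which is where we can recover those people. Agreement between consecutive maps shows only stability, and a start that barely touches the plume could stall, but we score against the reference and use several starts, so we would see such failures. We should therefore find that final maps generally score higher, with the largest gains where the first map detected the plume but outlined it poorly.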